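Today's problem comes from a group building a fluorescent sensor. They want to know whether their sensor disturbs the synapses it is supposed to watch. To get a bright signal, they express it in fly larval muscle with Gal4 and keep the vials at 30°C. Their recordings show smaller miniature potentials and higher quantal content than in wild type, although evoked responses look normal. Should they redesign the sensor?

First they should record larvae carrying one copy of the driver alone, reared alongside the others. At 30°C, a muscle driver can itself shrink miniatures by roughly a third and raise quantal content by half, so wild type can make a harmless sensor look guilty. Judge the sensor against those driver larvae. Don't demand that it differ from both controls, because a sensor that blocked compensation could leave quantal content looking wild type. Heat can also defeat compensation, so retest any defect at 25°C, confirming expression. The evidence is narrow, so measure your own driver's effect.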